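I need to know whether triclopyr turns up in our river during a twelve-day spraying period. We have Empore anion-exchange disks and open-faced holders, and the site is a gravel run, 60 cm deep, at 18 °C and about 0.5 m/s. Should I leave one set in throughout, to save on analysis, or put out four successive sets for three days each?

The two plans differ in how long any one piece of unshielded material has to survive. A longer exposure gains you something only while the collector can still be recovered and worked up. Past that point, waiting puts everything already collected at risk.

In a run like yours, bare disks of this type can begin to lose their structure after about seven days, though the reason isn't known. By day twelve your only set may be barely processable, and you could end the spraying period with no answer.

Take the four sets, since bare disks belong in presence-or-absence work lasting one to four days. If the visits prove impossible, add a 0.2 µm polyethersulfone membrane. Should you then want concentrations too, calibrate that assembly and keep within its linear period, because even covered disks reach half of equilibrium in six days for some compounds.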